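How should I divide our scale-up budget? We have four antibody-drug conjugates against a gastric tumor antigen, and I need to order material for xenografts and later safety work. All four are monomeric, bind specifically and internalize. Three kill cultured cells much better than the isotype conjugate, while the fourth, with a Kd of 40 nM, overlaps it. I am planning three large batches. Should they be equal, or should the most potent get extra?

Order four modest batches first, because the omitted conjugate could be your best. Nonspecific killing can mask a moderate, fast-dissociating binder in culture, although it may penetrate tumors better and circulate longer. Specific binding and internalization are enough to advance it.

Budget for xenografts with an isotype arm, matched drug loading and equimolar doses falling threefold until candidates separate. Allow six to seven weeks for regrowth and at least three for blood levels. The evidence for this advantage is narrow, so let sustained low-dose control and tolerability determine which gets the large batch.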